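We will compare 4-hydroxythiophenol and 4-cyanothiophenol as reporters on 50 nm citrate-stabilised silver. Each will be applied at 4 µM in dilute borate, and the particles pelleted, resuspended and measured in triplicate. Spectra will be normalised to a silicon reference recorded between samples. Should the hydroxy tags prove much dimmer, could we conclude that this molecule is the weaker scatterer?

Laser drift doesn't concern me, since the silicon reference covers it. My reservation is that the compounds being compared also replace the layer that keeps their carrier suspended. Where dispersion depends on surface charge, different coatings can leave very different numbers of particles in the beam.

Both thiols will displace citrate. A dim hydroxy sample could simply have lost its silver as sediment, and you would blame the molecule's scattering. Partial clustering could even brighten it.

On citrate gold, stability goes with the Hammett constant and not with affinity for water. Electron-withdrawing groups retain negative charge, probably by promoting thiolate binding, whereas hydroxy (σp −0.37) precipitates the colloid. For silver this is only a suspicion, so please test it. After resuspension, compare each batch's plasmon absorbance and zeta potential with identically handled uncoated silver, and look for sediment. Compare brightness only among batches that remain dispersed. If the aim is a usable tag, draw the candidates from strongly positive σp, such as cyano, nitro and trifluoromethyl, and let spectra decide among those.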